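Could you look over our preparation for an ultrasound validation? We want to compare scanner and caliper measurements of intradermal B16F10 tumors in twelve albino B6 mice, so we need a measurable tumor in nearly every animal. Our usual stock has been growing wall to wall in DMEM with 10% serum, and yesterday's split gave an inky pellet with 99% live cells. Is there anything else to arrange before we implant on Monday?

Most people would approve these cells on viability, but that test misses the loss of tumor-forming ability that accompanies overgrowth. Your inky pellet points to that state, so postpone Monday's session and thaw fresh stock. Split it at 50–60% coverage, then stay under 80% throughout three to five passages, adding dishes for yield. Implant only cells that pellet gray to white, and replace any culture that blackens. Evidence for this color guide is limited, so confirm in your albino hosts that over 90% have tumors above 2 mm on day 4.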